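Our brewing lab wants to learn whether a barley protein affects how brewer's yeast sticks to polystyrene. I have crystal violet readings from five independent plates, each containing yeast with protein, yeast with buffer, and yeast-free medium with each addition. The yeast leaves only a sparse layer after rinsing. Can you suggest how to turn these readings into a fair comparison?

Give both yeast groups the same blank, namely yeast-free medium with buffer. Protein can cause staining in sterile wells that does not fully carry over to cultures, so subtracting it could falsely suggest reduced adhesion. Whether this happens with yeast is uncertain, so graph all four groups. Protein-only wells clearly darker than treated cultures would reveal it, though lighter ones would not exclude it.

Provided untreated yeast stains clearly above the blank, test treated minus untreated across your five plates. Alongside that result, show protein-only minus buffer-only staining as an interference control.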